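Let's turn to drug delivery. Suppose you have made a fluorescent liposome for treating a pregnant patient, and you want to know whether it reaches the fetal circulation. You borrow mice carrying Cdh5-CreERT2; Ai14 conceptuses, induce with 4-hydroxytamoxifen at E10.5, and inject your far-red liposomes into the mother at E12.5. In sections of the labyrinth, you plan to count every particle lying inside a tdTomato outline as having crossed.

But whose blood is inside that outline? It may be the mother's. Yes, you have labeled fetal endothelium and roughly seven in ten blood progenitors. You have also labeled the sinusoidal trophoblast giant cells and MCT1-positive first syncytial layer surrounding maternal blood. The MCT4-positive second layer stays unlabeled between them and the endothelium.

Evidence for this pattern is slim, so confirm it by confocal microscopy, staining both transporters, since MCT4 alone gives false reassurance. Then count a particle as reaching fetal blood only when it lies in a CD34-lined vessel.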